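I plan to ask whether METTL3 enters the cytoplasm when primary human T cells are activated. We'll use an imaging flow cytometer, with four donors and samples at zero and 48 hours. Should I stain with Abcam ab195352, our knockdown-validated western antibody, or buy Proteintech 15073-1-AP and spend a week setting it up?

Your measurement requires an antibody to find the same protein in two different environments inside a fixed cell. Antibodies count only the sites they can reach, so molecules covered by partners, folds or crosslinks drop out of the tally. In the hippocampus, for instance, routine fixation can make neurons containing nitric oxide synthase look negative, probably by obscuring it, even while a few stain brightly.

Your bright nuclei could give equally false reassurance. If the cytoplasmic molecules went undetected, you would wrongly decide that activation sends none there.

In conventional immunofluorescence, ab195352 does largely miss cytoplasmic METTL3, despite passing knockdown tests and showing both pools on westerns. A hidden site is the suggested reason. I would suspect the same on your instrument, so spend the week on 15073-1-AP. Titrate it against depleted cells, since diffuse background can mimic cytoplasmic protein. Then check that imaging agrees in direction with blots of fractionated resting and activated cells and, if feasible, with tagged METTL3 under your fixation conditions.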